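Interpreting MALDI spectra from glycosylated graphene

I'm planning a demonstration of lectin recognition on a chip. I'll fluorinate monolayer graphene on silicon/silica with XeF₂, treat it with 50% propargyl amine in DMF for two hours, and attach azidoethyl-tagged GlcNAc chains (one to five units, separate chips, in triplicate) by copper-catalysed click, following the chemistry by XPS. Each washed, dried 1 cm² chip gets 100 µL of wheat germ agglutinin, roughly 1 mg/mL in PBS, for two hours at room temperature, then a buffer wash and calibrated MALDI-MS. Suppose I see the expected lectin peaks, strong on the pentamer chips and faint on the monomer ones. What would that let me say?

Wheat germ agglutinin binds GlcNAc weakly and its β(1→4) oligomers much more tightly. Longer chains also hold their residues clear of the surface, whereas a monomer on a short linker is harder to reach. Better retention on washed pentamer chips, seen mainly as the subunit near 17 kDa, is therefore what recognition predicts.

The obvious alternative is nonspecific adsorption, since protein at 1 mg/mL readily sticks to graphene. However, the monomer chips share the same substrate, linker chemistry, copper exposure and wash, so their faint signal suggests that this common background is small. To explain the contrast, pentamers would have to make the surface much stickier in general, which is unlikely for short, neutral, hydrated sugars.

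Peak height also depends on sugar coverage and matrix crystallisation, and mass calibration does not make it quantitative. Yet the bulkier pentamer should, if anything, couple less efficiently, and uneven crystallisation is unlikely to give a strong versus faint pattern consistently across triplicates. These effects limit numerical comparison without overturning its direction.

The result would support saying that the immobilised sugars remain recognisable to the lectin, and that pentamer chips retain more of it than monomer chips under these conditions, consistent with its known preference. It would not give an affinity ratio, separate tighter binding from better accessibility, or show that the faint monomer signal exceeds background. A sugar-free chip would settle that last point, and competition with soluble chitotriose would confirm specificity directly.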